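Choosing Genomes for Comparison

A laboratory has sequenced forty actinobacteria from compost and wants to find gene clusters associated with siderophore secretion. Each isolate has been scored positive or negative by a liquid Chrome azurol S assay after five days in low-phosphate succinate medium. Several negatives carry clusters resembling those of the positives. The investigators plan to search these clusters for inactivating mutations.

The scores must be established before mutations are sought to explain them. Siderophore output depends on the carbon source, and an intact pathway may yield almost nothing on succinate while working vigorously on glucose. Other strains favor succinate, so glucose alone is no safer. False negatives would put functional clusters in the supposedly defective group.

Wash the precultures and inoculate separate glucose (20 mM) and succinate cultures in M9-type medium without added iron. Include 5 mM benzoate as a third condition where practical. On several isolates, compare about 70 mM phosphate with one-tenth strength, since the reduction can itself suppress production. Retain full strength if it yields more, diluting both supernatant and medium blank fivefold in water to control interference with the dye.

Assay on days 3, 5, and 9, and count production under any condition as positive. An isolate that grows poorly, or forms a halo on Chrome azurol S agar despite negative liquid readings, needs another medium. Only then compare genomes, describing the remaining negatives as undetected under the conditions tested.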